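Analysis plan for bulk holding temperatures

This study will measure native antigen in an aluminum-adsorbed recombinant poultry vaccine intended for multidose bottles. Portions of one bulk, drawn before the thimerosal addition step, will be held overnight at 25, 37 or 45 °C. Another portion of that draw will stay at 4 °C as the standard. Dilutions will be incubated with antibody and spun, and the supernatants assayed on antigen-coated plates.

All groups will share the refrigerated standard. Separate references would be needed if samples carried thimerosal onto the plate and the standard did not, because it can reduce maximum signal and alter slope. These portions are drawn before preservative is added, so that problem cannot arise.

We will fit the standard with a four-parameter logistic and apply its plateaus and slope to every sample in the same run. Using the fitted midpoints, retention will be 100 × standard EC50/sample EC50. Routine checks will cover curve shape, dilution recovery and replicate precision.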